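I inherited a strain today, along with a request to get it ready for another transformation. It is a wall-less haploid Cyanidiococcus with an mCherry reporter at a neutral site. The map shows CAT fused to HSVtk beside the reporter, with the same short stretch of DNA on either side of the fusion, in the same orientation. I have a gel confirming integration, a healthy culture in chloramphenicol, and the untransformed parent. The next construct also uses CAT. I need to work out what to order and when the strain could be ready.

Marker-free cells arise when the two repeats happen to recombine and drop the DNA between them. That is rare, so whatever clones I eventually genotype will mostly reflect how well I killed everything else.

Seeing HSVtk, I would ordinarily order ganciclovir, especially as it works in Galdieria. But being in the same algal class is no guarantee. Cyanidiococcus with this fusion is only slightly inhibited by it, and I would end up picking the unchanged strain over and over. The reason for the difference has not been worked out.

So my order is for 5-fluoro-2′-deoxyuridine, or 5-FdU. HSVtk phosphorylates it to 5-FdUMP, which shuts down thymidylate synthase. The bottle may say floxuridine, but it must not say 5-fluorouracil or 5-fluoroorotic acid.

I will wash away the chloramphenicol and put the cells in liquid MA with 10 µg/mL, which is about 41 µM. I need four basic flasks: reporter strain and parent, each treated and untreated. That concentration has support from just one haploid background, and I do not know whether ours matches, so I will add half and double the dose for both strains.

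At one week I should see mostly dead reporter cells and a living parent, and I will continue with whichever dose gives that contrast. If the reporter strain just grows sluggishly at all of them, my next move is another HSVtk substrate, keeping the construct.

I must label the flasks so nobody throws them away, because recombinants should only grow out around day 21.

Then I will isolate clones and check them with primers outside the repeats and primers inside the cassette. A broken kinase could also explain survival, so I want to see chloramphenicol sensitivity back too. I will quote three weeks, plus cloning and checks.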